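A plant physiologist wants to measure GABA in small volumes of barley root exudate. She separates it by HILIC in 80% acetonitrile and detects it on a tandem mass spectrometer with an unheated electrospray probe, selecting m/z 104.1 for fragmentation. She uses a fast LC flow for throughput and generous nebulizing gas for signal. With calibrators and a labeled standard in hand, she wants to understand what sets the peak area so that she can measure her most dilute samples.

Let T be the combined intensity of two forms of GABA: [M+H]⁺ at 104.1, with intensity P, and its acetonitrile adduct at 145.1, with intensity A. Define R = P/A. Since T = P + A, it follows that

P = TR/(1 + R) and A = T/(1 + R).

Her peak area follows P. Ordinary tuning assumes that increasing T increases P, but R can change too. In an unheated, acetonitrile-rich spray, more nebulizing gas and faster liquid flow can drive R toward zero, probably in part through incomplete drying. Then P approaches zero and A approaches T. Her peak can vanish while the source delivers more GABA ions. The procedure follows from this.

1. One measurement cannot determine both T and R. She must record both absolute intensities in full scans, beginning at her intended conditions and then varying nebulizing gas and LC flow. The column must be connected, because flow injection can overestimate R.
2. Stronger drying gas and a hotter desolvation line may raise R yet leave it well below one. In that case she should select 145.1. If she must retain 104.1, she should lower both flows, since greatly reducing acetonitrile would undermine retention.
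3. Solvent loss says little about identity. She should therefore choose quantifying and confirming fragments from GABA's skeleton.
4. The adduct fraction, 1/(1 + R), should be nearly equal for GABA and its coeluting labeled standard. It cancels when she divides their adduct areas, so she should calibrate on that ratio with fixed source settings.
5. Fragment yield and noise also affect the quantification limit, so the gain is not simply 1/R, though it may be severalfold. She must calibrate to her required limit and demonstrate accuracy within ±20% and a CV of at most 20% there.

The algebra is general, but experimental support is limited to another amine on one instrument model. She should compare slopes, matrix factors and exudate concentrations from both precursors where possible, keeping whichever performs better in matrix.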